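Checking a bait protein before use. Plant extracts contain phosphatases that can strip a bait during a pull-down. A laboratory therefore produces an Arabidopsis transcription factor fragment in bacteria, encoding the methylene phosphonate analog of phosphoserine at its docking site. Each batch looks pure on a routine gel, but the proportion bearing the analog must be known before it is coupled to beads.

Most workers would borrow a long Phos-tag protocol and look between the serine and phosphoserine bands. The analog, however, can run well above both and grow diffuse with time. Run briefly instead, starting with an 8% gel at 25 mA for 100–120 minutes, and leave the natural forms unresolved. Blot the full resolving gel, identify the high band absent from cultures lacking analog, and divide its intensity by the sum of both bands. Because few proteins have been examined, verify positions with standards of all three forms.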